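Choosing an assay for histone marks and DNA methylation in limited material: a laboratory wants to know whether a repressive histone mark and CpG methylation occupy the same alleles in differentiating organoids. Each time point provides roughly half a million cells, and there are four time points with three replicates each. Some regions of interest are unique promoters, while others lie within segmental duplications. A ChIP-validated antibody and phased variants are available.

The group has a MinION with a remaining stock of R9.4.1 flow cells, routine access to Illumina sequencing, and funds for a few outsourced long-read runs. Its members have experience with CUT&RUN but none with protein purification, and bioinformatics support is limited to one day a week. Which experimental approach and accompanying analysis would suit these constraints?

I would use CUT&RUN followed by enzymatic methyl sequencing (EM-seq) on Illumina. It measures methylation directly on fragments carrying the mark and builds on existing skills.

Pilot the antibody first, then use about 200,000 cells per reaction, reserving the remainder for IgG and unenriched DNA. Include conversion controls and sequence 30 to 50 million 150-base read pairs. Run nf-core/methylseq with Bismark against a SNP-masked genome, then SNPsplit, which handles conversion-confounded variants. Only fragments spanning informative variants can be phased.

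Short reads will miss many segmental duplications, so spend the outsourcing budget on R10.4.1 DiMeLo-seq at two key time points, pooling extra organoids to reach one to two million cells and obtaining ready-made enzyme. Make DiMeLo-seq the main assay only if duplications are the priority. Keep the R9 cells for pilots. For those, nanoHiMe can call CpGs and windowed 6mA separately, avoiding the CpG errors that Megalodon's all-context model makes on adenine-labelled DNA.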